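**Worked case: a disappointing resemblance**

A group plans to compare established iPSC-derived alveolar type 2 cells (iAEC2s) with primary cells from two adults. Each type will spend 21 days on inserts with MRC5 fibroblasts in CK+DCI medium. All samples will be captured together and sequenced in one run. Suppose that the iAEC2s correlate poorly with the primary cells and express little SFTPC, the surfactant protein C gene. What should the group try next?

A sequencing batch effect is the usual suspect, but these samples share both capture and run.

More telling is that cells of different origins receive a regimen developed for just one of them. Under such a regimen, a score partly measures how far each candidate is from its preferred conditions. Enzymes that digest plant cell walls show this clearly: one that softens leaves readily in acid can seem almost inert in a common neutral buffer.

Here the regimen belongs to the primary cells, which need fibroblasts in this medium. The iAEC2s bear the cost, and a useful line might be abandoned as badly differentiated. How they suffer has to be known from the cells themselves, and the evidence rests on one line. Within a week, MRC5 coculture lowers SFTPC and sends a subset into a KRT17-positive transitional state. Longer culture raises KRT17 further.

The group should repeat the benchmark with feeder-free iAEC2s before changing the differentiation. Twenty-one days before capture, seed 5,000 primary cells with 50,000 fibroblasts per insert. Seven days before capture, seed 10,000 iAEC2s per insert alone, since they reach comparable confluence about three times sooner. Keep the medium and capture day common, and check for the expected recovery of SFTPC and fall in KRT17.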